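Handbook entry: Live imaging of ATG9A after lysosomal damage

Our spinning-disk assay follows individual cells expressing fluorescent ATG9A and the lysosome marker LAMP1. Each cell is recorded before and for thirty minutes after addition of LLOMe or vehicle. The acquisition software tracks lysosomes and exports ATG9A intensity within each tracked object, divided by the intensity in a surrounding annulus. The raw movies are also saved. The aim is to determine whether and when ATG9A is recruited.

1. Draw intensity profiles across lysosomes at early and late times under each treatment before using the exported ratios. ATG9A travels in vesicles, which can stop beside a lysosome. Their signal then misses the mask and enters the annulus, so recruitment can lower the ratio.

2. Keep the intensity readout if the peaks coincide throughout. If any are offset, measure proximity in every condition so that the results are comparable.

3. Segment ATG9A puncta in each frame and measure the distance from each center to the nearest lysosome edge. This registers neighbors that share no pixels.

4. Randomly reposition the puncta many times within the same cell region and repeat the measurement, because crowding alone shortens distances.

5. Plot observed minus randomized median distance over time, using means from independent experiments. A fall relative to vehicle indicates accumulation nearby, but does not prove contact or fusion.

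6. Report no detectable recruitment only if proximity is also unchanged and a damage marker, such as galectin-3, confirms that LLOMe worked.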